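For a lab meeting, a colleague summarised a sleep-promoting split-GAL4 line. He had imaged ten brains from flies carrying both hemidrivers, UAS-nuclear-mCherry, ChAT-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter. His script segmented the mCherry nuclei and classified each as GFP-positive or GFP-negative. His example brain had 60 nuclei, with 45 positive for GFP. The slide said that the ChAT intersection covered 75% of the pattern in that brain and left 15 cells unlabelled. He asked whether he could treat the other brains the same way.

Counts like these arise from two reporters responding to one driver. The split-GAL4 turns on mCherry directly, whereas GFP also requires FLP, supplied through ChAT-LexA, to remove a stop cassette. The two reporters need not reveal exactly the same cells. When parent and intersection totals are taken from separate genotypes, the intersection can therefore include neurons absent from the parent count, which exaggerates its share and understates what is left.

In his analysis, both signals come from the same brain, and the script reads GFP only in nuclei it has already found by mCherry. A green cell outside the red pattern cannot contribute to either number. All 45 cells are among the 60, so the slide is correct and he can continue as planned.

1. For each brain, he should take the number of segmented mCherry nuclei as the parent count.
2. He should take the number of those nuclei classified as GFP-positive as the intersection count.
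3. He should divide the second number by the first to obtain coverage. In the example, 45/60 gives 75%.
4. He should subtract the second number from the first to obtain the unlabelled cells. In the example, 60 − 45 gives 15.
5. He should plot the ten values for each quantity and report their mean and spread, together with the genotype and number of brains.

His wording can stay, since it describes what the ChAT intersection labelled within the mCherry pattern. One sentence explaining how the script selects cells will let the audience see why the calculation holds. He needs no additional experiments to support it.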